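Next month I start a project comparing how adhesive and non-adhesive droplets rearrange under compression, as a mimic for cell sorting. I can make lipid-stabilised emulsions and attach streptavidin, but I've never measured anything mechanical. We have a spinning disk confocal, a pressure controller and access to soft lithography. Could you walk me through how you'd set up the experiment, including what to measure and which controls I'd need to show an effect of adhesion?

I'd flow a packed monolayer through a tapered channel and measure how far droplets deform before swapping neighbours. Shape is your mechanical readout, so you need no force sensor.

For 30 µm droplets, start with a PDMS channel about 30 µm deep, narrowing from ten diameters to two or three. Passivate with casein or BSA, and raise the pressure from a few millibars until droplets move about one diameter per second. Image at 20 fps, with dyed oil and fluorescent streptavidin. Leave some biotin free for bridging, and tune salt until bright contact patches appear.

Measure elongation, local packing fraction, speed, and where and how quickly neighbours swap. In tight packings, even non-adhesive contacts can collapse abruptly while still about as long as the water-filled junctions are wide, so snapping alone doesn't show adhesion. Record the length at collapse in both samples, checking it at a higher frame rate. Contact angles of resting pairs, together with pendant drop tension, give the adhesion energy.

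The controls I'd want are:

- Use the same batch blocked with free biotin before droplets touch, in identical buffer.
- Compare at matched packing and speed, since either can mimic adhesion.
- Vary the biotin lipid fraction to show a dose response.
- For mixtures, run two colours of non-adhesive droplets as the sorting baseline.

Use three independent emulsions per condition. Get tracking working on non-adhesive droplets first, and load sticky ones dilute to avoid clogs. To test for sorting itself, move to repeated constrictions, since one squeeze gives few rearrangements, though the droplets may still stay mixed.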